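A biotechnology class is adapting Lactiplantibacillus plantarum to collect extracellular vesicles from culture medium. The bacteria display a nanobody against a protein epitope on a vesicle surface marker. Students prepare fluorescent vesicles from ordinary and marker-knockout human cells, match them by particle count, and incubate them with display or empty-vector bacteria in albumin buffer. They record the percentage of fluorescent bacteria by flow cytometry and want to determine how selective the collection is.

**1. Why might knockout vesicles give a misleading measure of background?**

Removing one marker leaves many other glycoproteins on the membrane, and many L. plantarum strains have mannose-binding adhesins. The two vesicle types need not stick equally. With other lactobacilli, enveloped particles lacking their target protein can be the more adhesive type, making a good binder appear unselective. Albumin does not occupy the sugar-binding sites probably responsible.

**2. How should the class set up the comparison?**

Dissolve methyl-α-D-mannopyranoside at 9.7 mg/mL, or 50 mM, in PBS with 2% BSA. Incubate each vesicle type with each strain in this buffer and in its sugar-free counterpart. Report every reading. To isolate the nanobody's contribution, subtract empty-vector labeling from display labeling using marker-bearing vesicles with sugar present.

**3. What would justify keeping the additive?**

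Knockout labeling should become low and alike on both strains while nanobody-dependent capture survives. The approach is unproven for this organism and material, so another concentration or competitor may be needed. Leave the sugar out if the goal becomes total vesicle recovery, because natural adhesion then counts toward the yield.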